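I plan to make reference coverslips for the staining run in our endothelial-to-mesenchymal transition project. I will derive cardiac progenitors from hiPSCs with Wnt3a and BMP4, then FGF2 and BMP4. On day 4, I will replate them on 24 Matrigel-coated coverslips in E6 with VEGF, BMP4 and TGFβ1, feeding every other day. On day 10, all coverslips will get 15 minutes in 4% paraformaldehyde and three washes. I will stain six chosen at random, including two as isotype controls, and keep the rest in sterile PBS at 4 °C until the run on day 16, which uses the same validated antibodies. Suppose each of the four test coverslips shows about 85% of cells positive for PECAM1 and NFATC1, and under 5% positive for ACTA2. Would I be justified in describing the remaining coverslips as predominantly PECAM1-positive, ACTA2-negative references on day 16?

Your cells will have been growing with TGFβ1, which can drive endothelial cells toward a mesenchymal state, so six more days in culture could well lower PECAM1 and raise ACTA2, though results on this differ between labs. However, you are fixing all 24 coverslips on day 10. Fifteen minutes in 4% paraformaldehyde is a standard fixation for a monolayer, and afterward the cells cannot divide or change identity. What you stain on day 16 will still be a day 10 culture.

Can four coverslips speak for the eighteen in the refrigerator? Differentiation can be patchy, but these share one preparation and one feeding schedule, you chose them at random, and all four agree. With about 85% of cells positive for PECAM1 and under 5% positive for ACTA2, roughly 80% or more must have the combination you want to describe. A stored coverslip would have to differ greatly from all four before “predominantly” became wrong. Your isotype controls will show nonspecific binding, and the validated antibodies make it unlikely that the low ACTA2 count reflects a failure of detection.

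Storage could alter the proportions only if one cell type detached preferentially or an antigen became harder to stain. Any cells lost during fixation and washing are already reflected in your test counts, since those coverslips received the same handling. Beyond that, crosslinked monolayers generally stay attached and retain these proteins well over six days in cold PBS, and sterility makes microbial damage unlikely. The stored coverslips are unstained, so there is no fluorescence to fade, and you will use the same antibodies on both days. A small shift in brightness is possible, but it would hardly overturn so large a majority.

So yes, you would be justified, and I would go ahead as planned with high confidence. Keep the plate sealed so that the coverslips stay submerged, and describe them as predominantly PECAM1-positive, ACTA2-negative references, fixed on day 10.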